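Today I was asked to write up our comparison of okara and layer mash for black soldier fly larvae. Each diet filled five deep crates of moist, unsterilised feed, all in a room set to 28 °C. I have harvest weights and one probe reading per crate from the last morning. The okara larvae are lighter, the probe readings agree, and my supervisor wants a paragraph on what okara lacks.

Writing "nutrient deficiency" now would wrongly treat temperature as controlled. Wet feeds heat themselves on different schedules, so crates can be over 20 °C apart midway and still agree at harvest. I must say that earlier temperatures are unknown, and that either heat or nutrition could explain the weights.

Next run, I will probe every crate's core at least daily from setup and plot the readings beside daily larval weights. If the curves separate, I can only report the combined effect of each feed and the conditions it created.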